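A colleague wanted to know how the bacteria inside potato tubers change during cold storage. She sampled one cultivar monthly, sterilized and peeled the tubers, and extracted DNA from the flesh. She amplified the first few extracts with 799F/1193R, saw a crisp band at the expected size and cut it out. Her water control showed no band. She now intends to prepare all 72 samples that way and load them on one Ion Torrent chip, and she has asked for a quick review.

Sequence a few of those excised products before preparing the rest. Classify the reads as bacterial, plastid or mitochondrial, and work out f, the bacterial count over the total. Her V5–V7 primers discriminate against plastids, and her gel cut removes the longer mitochondrial product, but plastid and bacterial amplicons run together. A crisp band can therefore be almost entirely bacterial or more than nine-tenths plant. Experience differs between labs and tissues for untested reasons, so she has to check tubers herself.

If little potato appears, she can keep her protocol and go straight to budgeting reads. Otherwise, she should proceed as follows.

1. Obtain the small-subunit rRNA sequences of whichever organelles appeared, sequencing the cultivar if needed. Align them with the primers and diverse bacteria, including expected tuber residents.
2. Choose blocking oligos that fit potato perfectly and bacteria badly, and that melt above the primers. End each with a 3′ C3 spacer so polymerase cannot extend it. They need not overlap a primer site.
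3. Include them in the first PCR, using a 25 µL high-fidelity reaction with 0.2 µM of each primer and about 25 ng of DNA. Try 1–2 µM blocker, then adjust concentration and annealing temperature together.
4. Clean with beads, size-select the bacterial band and add barcodes.
5. Sequence roughly three extracts blocked and unblocked, with a blank, and recalculate f. Blocking both organelles can give around twentyfold enrichment in galls, but tubers may respond differently.
6. Compare the pairs at equal bacterial depth using weighted UniFrac and PERMANOVA, and look for taxa that vanish. So small a check cannot exclude modest bias.

Finally, she should find the bacterial depth D where rarefaction flattens and allow at least D/f quality-filtered reads per sample, using her lowest f. That determines whether one chip is enough. Every storage month must get the same region and protocol.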